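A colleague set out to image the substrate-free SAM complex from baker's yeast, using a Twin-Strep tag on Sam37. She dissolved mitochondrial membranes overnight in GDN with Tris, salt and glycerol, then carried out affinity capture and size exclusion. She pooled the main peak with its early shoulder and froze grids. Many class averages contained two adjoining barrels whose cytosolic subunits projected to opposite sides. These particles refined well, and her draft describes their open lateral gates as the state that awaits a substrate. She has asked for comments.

The draft's conclusion does not yet follow. In a mitochondrion, the cytosolic subunits all face the same side. These particles are most likely dimers that formed after extraction through exposed barrel edge strands, so each gate may be open because of its neighbor. Trimming the shoulder or rejecting the paired classes would sacrifice much of the sample.

The most useful change is to have arginine present as soon as the membranes dissolve. She should use fresh membranes, because rescue of existing dimers has not been established, and process a portion without arginine for comparison. Everything should stay cold, with pH checked after the arginine goes in.

1. Suspend the membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Only then add GDN to 2%, and mix overnight.
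2. Clear the extract by centrifugation and load it onto Strep-Tactin.
3. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine. Release the protein with the same solution containing 2.5 mM desthiobiotin.
4. Leave arginine out of the sizing column, which runs in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Bring the peak to about 5–6 mg/mL.
5. Run both preparations on blue-native PAGE, including the final concentrates. Success means that intensity moves from the dimer band to the monomer band. Use SDS-PAGE to make sure that Sam50, Sam35 and Sam37 all remain.
6. Freeze new grids and inspect the class averages for surviving pairs.

She should expect enrichment, with some dimers left over. The best dose is unsettled, so she can use the native gel to find the lowest one that gives mostly monomers. Her description of the gate should then come from the unpaired particles.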